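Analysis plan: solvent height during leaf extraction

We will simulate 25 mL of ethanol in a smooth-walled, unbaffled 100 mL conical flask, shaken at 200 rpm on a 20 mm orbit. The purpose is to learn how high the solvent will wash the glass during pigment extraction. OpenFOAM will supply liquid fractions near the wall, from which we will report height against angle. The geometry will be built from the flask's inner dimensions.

Stacking a cone on a quarter torus is conventional but introduces a sharp junction. In OpenFOAM, for 40 mL of water in 250 mL flasks at 250 rpm, this depresses crest and tail by up to roughly 15 mm and creates a false shoulder. Any similar effect in ethanol, whose size remains open, would understate the washed height.

We will therefore join the surfaces tangentially. For cone angle α from vertical, corner radius r and maximum inner radius R, the base arc will span 90° + α, ending at height r(1 + sin α) and radius R − r(1 − cos α). All runs will use this wall.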